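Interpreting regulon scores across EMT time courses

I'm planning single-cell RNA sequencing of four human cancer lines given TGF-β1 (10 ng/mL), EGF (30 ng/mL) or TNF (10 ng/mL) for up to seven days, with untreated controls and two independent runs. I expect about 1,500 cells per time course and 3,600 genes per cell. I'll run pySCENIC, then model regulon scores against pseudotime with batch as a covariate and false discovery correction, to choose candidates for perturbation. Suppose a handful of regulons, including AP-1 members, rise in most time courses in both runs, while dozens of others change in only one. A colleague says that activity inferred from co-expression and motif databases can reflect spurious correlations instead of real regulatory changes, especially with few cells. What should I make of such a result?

Let's ask what makes a regulon score rise. It rises when a set of predicted target transcripts moves up a cell's expression ranking. The factor might be driving them, but so might a relative with the same motif, or another pathway acting on those genes. Our colleague is right about that limitation.

Now imagine there were no shared regulatory change. Chance correlations would give us scattered hits that shift between runs and datasets. They could produce some of our dozens of isolated hits, especially since pseudotime and scores come from the same expression matrix, making the significance optimistic. They would struggle to produce the same handful, moving in the same direction, across lines, ligands and independent runs. About 1,500 cells with 3,600 genes each is reasonable for detecting strong programmes, although weak ones may be missed.

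What could fool us reproducibly? Dissociation induces FOS and JUN, so AP-1 deserves a closer look. But equal handling should raise those transcripts in untreated cells too. To explain our trend, harvest stress would have to increase with treatment duration across most conditions, or pseudotime would have to be sorting cells by stress. We can check that scores rise with actual treatment time relative to controls, and survive removal of acute stress genes. Since all three ligands have established routes to AP-1, a real response is more likely.

We should therefore treat the recurring regulons as credible candidates for a shared response and perturb them first, regarding AP-1 as a family-level lead and choosing members by their expression. Hits confined to one time course but present in both runs are plausible context-specific candidates, while those seen in only one run deserve low priority. The result is good enough for choosing targets, and the perturbations will tell us whether they drive EMT or merely accompany it.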